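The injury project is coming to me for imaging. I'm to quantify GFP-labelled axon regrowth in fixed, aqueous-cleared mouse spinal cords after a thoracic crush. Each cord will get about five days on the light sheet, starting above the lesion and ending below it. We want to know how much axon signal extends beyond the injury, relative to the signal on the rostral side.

The fibres I care about get imaged last. GFP in cleared mouse cord fades over days in ordinary matching solution, so I'd risk underestimating regrowth. EDTP (Quadrol) reduces that loss in this preparation. With a different label or recipe, I'd compare slices with and without it first.

After lipid removal, I'll equilibrate each cord in 25% urea, 22.5% sucrose, 22.5% antipyrine and 10% triethanolamine with 1% EDTP, all w/w. I'll make the 2% agarose from that solution too, keep exposure low, and mount every injured cord this way.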